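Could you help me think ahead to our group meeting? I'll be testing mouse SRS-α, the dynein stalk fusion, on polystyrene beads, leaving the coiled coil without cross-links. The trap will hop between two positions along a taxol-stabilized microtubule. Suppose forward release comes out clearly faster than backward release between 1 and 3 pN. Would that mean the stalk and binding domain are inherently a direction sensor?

It would show directional release under trap jumps, which is expected for this construct. The same fusion shows no detectable asymmetry under slow ramps, so jumps alone can't justify the word "inherently."

Take beads from that preparation, hold the trap still, and sweep the stage both ways at a nominal 5.6 pN/s. Turn the rupture forces into unbinding rates and compare them with your jump rates wherever both have good coverage, probably near 1 pN. If they diverge, show your group both curves and describe the asymmetry as protocol dependent.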